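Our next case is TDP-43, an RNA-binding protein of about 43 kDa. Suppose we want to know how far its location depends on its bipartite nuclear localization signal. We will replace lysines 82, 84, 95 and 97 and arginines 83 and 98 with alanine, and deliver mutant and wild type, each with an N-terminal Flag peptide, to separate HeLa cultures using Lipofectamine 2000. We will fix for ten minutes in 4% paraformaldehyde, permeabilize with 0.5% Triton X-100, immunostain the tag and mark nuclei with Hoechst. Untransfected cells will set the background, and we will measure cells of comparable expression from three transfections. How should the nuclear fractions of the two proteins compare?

Let's picture the nuclear level as a balance between entry and exit. Wild-type TDP-43 is imported by importin α/β on a timescale of roughly minutes, and binding to nuclear RNA slows its escape. Our six substitutions remove both basic clusters, so that fast entry route should largely disappear.

Could the mutant simply diffuse in? At about 44 kDa with its tag, it is small enough to cross pores slowly, over roughly tens of minutes to hours, and we will presumably express it for a day or so. It can also bind nuclear RNA and associate with endogenous TDP-43. We should therefore expect a real nuclear pool. But passive passage works in both directions, and the cytoplasm offers RNA partners too, along with roughly three to four times the volume. Equal concentrations would put only about 20 to 25% in the nucleus. To reach 80%, retention alone would need to sustain more than a tenfold concentration difference, which is unlikely without active import.

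Could Flag supply that missing drive? Its sequence, DYKDDDDK, is about 1 kDa and has five aspartates against two separated lysines. It offers neither a basic cluster for importin α nor an evident means of nuclear retention, so it is very unlikely to replace the signal we removed. Very high expression could burden import or cause aggregation, but comparing matched, moderately expressing cells limits that effect.

We should see a much lower nuclear fraction for the mutant. As rough expectations, wild type will be 80 to 90% nuclear, while the mutant will be predominantly cytoplasmic, with perhaps 20 to 40% remaining nuclear and some variation between cells. We should calculate those fractions from background-subtracted, integrated intensity, since mean brightness ignores compartment size. The result would show that strong nuclear enrichment depends on the bipartite signal, even though some entry persists without it.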